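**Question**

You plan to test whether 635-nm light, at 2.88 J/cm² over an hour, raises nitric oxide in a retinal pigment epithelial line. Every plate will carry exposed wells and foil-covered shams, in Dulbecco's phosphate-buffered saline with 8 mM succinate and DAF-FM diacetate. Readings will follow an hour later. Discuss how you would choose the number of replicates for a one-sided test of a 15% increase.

**Model answer**

Variation between plates is the usual concern, but same-plate shams allow for it.

More important is that the expected effect is being assumed for cells kept on a minimal diet. A response that relies on metabolism can vanish when its nutritional support is inadequate, however often it is measured. Fly larvae, for example, leave food containing Erwinia bacteria on nutrient agar but stay on plain agar, probably because the bacteria need fresh nutrients to make a repellent. More plain plates would only repeat the miss.

Here succinate is the only fuel supplied, and in this line it does more than hide the rise. For reasons still unproven, light lowers the signal by about 20% at this time point. A one-sided test for an increase would miss that change at any sample size.

The substrate must therefore be settled first, since it can determine both the existence and the direction of the effect. The 15% increase belongs to pyruvate, and without substrate there is no detectable change. I would adopt 8 mM sodium pyruvate and pilot it beside succinate and no substrate, each with its own shams. I would calculate 100 × (exposed − sham)/sham for each, then choose replicate numbers from the effect and variability in the buffer to be used.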